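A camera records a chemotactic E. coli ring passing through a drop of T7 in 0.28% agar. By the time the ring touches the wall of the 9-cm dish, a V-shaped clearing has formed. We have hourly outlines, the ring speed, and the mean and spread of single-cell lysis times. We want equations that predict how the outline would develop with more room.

Most people would first write one infected compartment and one resource serving as both food and signal. Either shortcut can keep a simulated V open when the real one closes.

Start instead from what shapes the outline. Cells grow on nutrient R but follow attractant a, so each needs its own reaction-diffusion equation. Bacteria diffuse and drift at χ∇ln[(1+a/a₋)/(1+a/a₊)], with sensing limits a₋ and a₊. Killing leaves a high inside the V. Drift therefore turns inward, and the flanks can merge around a narrow moving infection.

Infected cells consume and swim, without dividing, until they burst. Summing L equal exponential stages gives a latent-period coefficient of variation CV = 1/√L. Hence use L ≈ 1/CV² stages, or 25 for CV = 0.2.

Starvation limits phage production, so use lysis rate ηf and burst size 1+βf, where f = R/(R+K) and K is growth half-saturation. Fade out phage reactions below one virion per grid cell.

Fit χ and diffusion to ring speed, then test predicted outlines on a 24-cm plate over 48 hours without refitting.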